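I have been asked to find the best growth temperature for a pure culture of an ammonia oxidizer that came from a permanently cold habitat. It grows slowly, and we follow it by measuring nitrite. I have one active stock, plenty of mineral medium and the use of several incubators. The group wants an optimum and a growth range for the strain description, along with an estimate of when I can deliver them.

The standard design is one batch per temperature, with the fastest declared the winner. But an organism like this can start fastest at a temperature it cannot sustain, so I could overstate both the optimum and the upper limit. One acclimation transfer will not protect me, because slowing can continue past the second passage. The evidence is limited to one strain, so I need to see what mine does.

I will start triplicates from the stock, 2–3 °C apart around and above its maintenance temperature, plus colder sets. Each rate will be the slope of ln(nitrite) against time over the exponential stretch. I will also record starting and final nitrite.

Then I will take the apparent winner, its neighbors and a maintenance-temperature control through at least three passages, always transferring 20% at about 650 µM nitrite. Any temperature whose rate or final nitrite keeps falling against the control is out, and unclear trends get more passages. The fastest stable temperature is my optimum. Transient activity gets reported separately.

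I should ask for a year or more and start the cold bottles now.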